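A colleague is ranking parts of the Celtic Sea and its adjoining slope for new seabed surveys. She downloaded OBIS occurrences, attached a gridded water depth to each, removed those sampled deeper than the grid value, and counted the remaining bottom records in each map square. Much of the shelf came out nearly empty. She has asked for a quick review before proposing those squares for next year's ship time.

Most people would start with that deletion, but it may have created her gaps. Bottom samples sit at the cutoff, where slight errors can reject them. A shelf-heavy download can lose about half its records with depths, mostly on the shelf, leaving survivors that are only a few percent benthic.

She should restore the rows and report two checks separately. The first excludes records reported below 500 m but positioned inside that contour, probably well under one percent. The second calculates d as sampling depth minus seafloor depth, both positive downward. With a tolerance t based on depth accuracy, records are benthic within ±t, planktonic when d < −t, and flagged when d > t. Flagged records stay on file, outside the habitat split. Records without depths still count toward general coverage.

Before ranking squares, she should map the flags, vary t, and see where known bottom dwellers landed. An empty square full of flagged grab samples may already be well surveyed. Experience differs between labs, so she should measure her own loss on a random sample first.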